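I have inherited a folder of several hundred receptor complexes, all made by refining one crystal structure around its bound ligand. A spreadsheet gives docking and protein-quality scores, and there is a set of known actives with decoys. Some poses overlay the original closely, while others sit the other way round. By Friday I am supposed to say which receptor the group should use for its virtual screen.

Most people would start by sorting on ligand RMSD. Yet that describes a molecule I am about to remove. The reversed poses might leave better cavities for unrelated actives, and a perfect overlay might screen worse than the original structure.

What I need is variety, then a test. I'll shortlist 25 on both scores, normalized and weighted equally, and group them by Jaccard distance between interaction fingerprints. Each group, however small, sends its top scorer to the active-versus-decoy benchmark. The crystal competes too. Early recovery decides, checked on actives I've set aside.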